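Whenever two traits feed one score, samples that differ in the first can seem to differ in the second.

In budding yeast, the volume gained before commitment to division is used to judge how long cells hold back. But gain reflects growth speed as well as waiting time. Sluggish mutants get classed as dividing prematurely when their timing is normal.

In image registration, mutual information is used to place a small infrared map on a stained slide. It rewards any consistent pairing of pixel classes, even tissue with bare glass. Windows containing both glass and tissue can thus outrank the correct location.

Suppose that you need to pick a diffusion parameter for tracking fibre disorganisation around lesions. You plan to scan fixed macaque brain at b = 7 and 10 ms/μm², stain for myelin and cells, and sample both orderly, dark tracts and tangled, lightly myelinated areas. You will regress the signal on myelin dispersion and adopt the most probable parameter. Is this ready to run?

The tangled areas differ in a second trait, density, which enters the slope as growth speed enters volume gain. The wrong candidate can then prevail, as the wrong window does. Expect a confident vote for extra-axonal space replacing axons, leaving you tracking axon content instead of disorganisation.

Glass can be labelled and penalised, but density belongs to every voxel and must be modelled. The rival patterns differ mainly by a small spherical mean shift, so amend the plan to regress the stain metrics jointly.

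1. Compute density and dispersion for both stains, and inspect their correlations.
2. Fit each shell's mean and anisotropy on all four centred metrics, with an intercept.
3. Multiply the myelin dispersion slopes by that metric's 0.1th to 99.9th percentile range, and bootstrap voxels for the covariance.
4. Score the candidates and plot predicted against measured patterns. If none matches, report the change as unexplained, whatever its probability.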